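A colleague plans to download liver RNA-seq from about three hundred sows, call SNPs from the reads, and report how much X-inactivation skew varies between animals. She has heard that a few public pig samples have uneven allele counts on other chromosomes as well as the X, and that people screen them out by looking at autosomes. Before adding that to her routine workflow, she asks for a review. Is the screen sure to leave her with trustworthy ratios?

Add the screen for every sow, and exclude a sample if either of two control autosomes gives an estimate of 0.60 or more. That makes the usual reading of the remaining samples reasonable, though it cannot guarantee each one.

The shared imbalance does occur in public pig data. Since X-inactivation does not act on autosomes, an affected liver's X ratio cannot be treated as a cell fraction. Leaving such livers in is likely to exaggerate both the average skew and the variation she wants to report. Their cause is unknown, but the screen is useful regardless.

She should first correct mapping bias, require ten reads for each allele, and retain the best-covered SNP in each gene. She should then remove the pseudoautosomal regions and any SNP whose reference fraction, averaged over samples, is outside 0.40–0.60.

Each reference fraction r becomes x = max(r, 1 − r). Wherever a sample has ten or more SNPs, she fits Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, holding μ between 0.5 and 1. To remove regions that escape inactivation, she takes samples with a provisional μ of at least 0.70, finds the megabase bins on the X whose folded values average under about 0.65, drops those bins and refits. If few sows are skewed, both figures become 0.60.

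Next she repeats the calling, SNP filtering and fitting, with the same thresholds, on the two autosomes nearest the X in length. Nearly all livers should land at 0.50–0.60. Widespread failure would call for a look at depth, variant calling and the cutoff before anything is discarded.

Her report should state two limits: 0.60 is a serviceable cutoff that may not be optimal, and an artifact confined to the X would get through. With those stated, she should go ahead, and report passing livers with an X estimate of at least 0.60 as probably skewed.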